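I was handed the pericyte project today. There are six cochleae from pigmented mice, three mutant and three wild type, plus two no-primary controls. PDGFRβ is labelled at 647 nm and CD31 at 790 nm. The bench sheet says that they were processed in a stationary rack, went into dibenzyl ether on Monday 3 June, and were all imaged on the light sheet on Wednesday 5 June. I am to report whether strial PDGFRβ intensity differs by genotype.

Before measuring far-red signal in the stria, I should think about whether the solvent could have put it there. That happens when cochleae sit in dibenzyl ether beyond one to two weeks. The stria then fluoresces nonspecifically at 647 nm and especially 790 nm, sometimes more brightly than the antibody label, even though the dyes remain intact. With a long microscope queue, I would have wanted small batches imaged inside a week, or ethyl cinnamate clearing.

These went in on Monday and were imaged on Wednesday. Two days is comfortably inside the first week, when that background has not been seen, and whatever has happened in the tubes since cannot affect the files. They also stood still, so I have no reason to expect rocking damage to the organ of Corti.

I will therefore analyse them normally. I will code the filenames, outline the stria in matching turns, estimate ordinary background from the no-primary controls, and compare corrected intensities with each animal as one observation. Nothing needs clearing or imaging again.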